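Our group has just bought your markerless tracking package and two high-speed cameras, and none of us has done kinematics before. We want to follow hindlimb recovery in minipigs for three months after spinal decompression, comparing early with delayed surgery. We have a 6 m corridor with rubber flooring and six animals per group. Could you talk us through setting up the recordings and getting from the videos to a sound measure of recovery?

Start with a pilot on one or two healthy pigs, all the way from filming to results. I would place one camera on each side of the corridor, perpendicular to it at hip height, covering the middle 2 to 3 m. This gives a 2D view of each hindlimb. For 3D, both cameras must see the same limb and be synchronised and calibrated together, which is worthwhile mainly if sideways limb movement matters.

Use 100 to 120 frames per second, a shutter near 1/1000 second and bright, flicker free lighting. Narrow the lane to keep pigs straight, fix the cameras, and film a calibration board in the walking plane every session.

Train the pigs with food rewards for one to two weeks, and record two baselines before injury. Then record weekly for a month and fortnightly to twelve weeks, timing both groups from injury. Aim for five steady passes and 15 to 20 strides per limb, noting speed and any assistance.

Label the iliac crest, hip, stifle, hock, fetlock and hoof in roughly 200 to 400 varied frames, including impaired animals, since a model trained on healthy gait may miss dragging. Check tracking against hand labels on pigs left out of training. Discard low confidence points, smooth at about 6 to 10 Hz, and split strides at hoof contact. Trust the hock and hoof most, as skin slides over the hip and stifle.

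Choose one primary outcome beforehand. If pigs may be unable to step, use the Porcine Thoracic Injury Behavior Scale, scored blind, so the worst affected still count. For milder injuries, I would use hock range of motion, supported by hoof clearance and stride length, accounting for speed. Pain can also shorten strides and mimic weakness, so score it and note any analgesia at each session, including baseline. If the group that walks worse is also more painful, the gap may partly reflect guarding, which you can check with your vet by filming before and after a non-sedating analgesic.

Randomise surgical timing, average strides per pig and session, and fit a mixed model with group, time, their interaction and pig as a random effect. Your sample size is six per group however many strides you collect, so expect to detect only large differences.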